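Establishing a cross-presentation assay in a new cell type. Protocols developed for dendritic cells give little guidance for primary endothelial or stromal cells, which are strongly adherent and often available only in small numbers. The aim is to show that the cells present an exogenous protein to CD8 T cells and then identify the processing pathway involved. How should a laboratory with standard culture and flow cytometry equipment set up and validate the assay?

The most practical format is to leave the cells attached, load and wash them in the well, and add T cells of known specificity. Only the T cells need harvesting, so 5,000 to 10,000 presenting cells per flat-bottomed 96-well can suffice, or fewer in half-area plates. Use low-endotoxin ovalbumin with OT-I cells for mouse work, or CMV pp65 with an HLA-matched clone for human work. Rested effector T cells are preferable because they need little costimulation.

Begin with a minimal peptide titration to establish that the cells can stimulate at all. If MHC I is low, try 24 hours of IFN-γ at 10 ng/ml, keeping an untreated arm because it also changes processing. Next, titrate protein (0.1 to 1 mg/ml for ovalbumin) for 6 to 18 hours, wash three times and add 20,000 to 50,000 T cells. Stain for intracellular IFN-γ after five hours, with brefeldin A for the last four. Overnight CD69 induction or cytokine ELISA is a good alternative for weak signals.

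Validation must exclude free peptide and contaminating professional presenting cells. Cells fixed before loading should present peptide but not protein; if they present both, repurify the protein. Sort or deplete CD45-positive cells, then spike DCs back at the residual frequency to see whether they could explain the signal. Also include no-antigen wells, MHC-mismatched cells, a DC positive control and cell-free wells pulsed and washed identically, since protein sticks to coated plastic.

For the pathway, add epoxomicin (0.1 to 1 µM), leupeptin (50 to 100 µM) or bafilomycin (25 to 100 nM) 30 minutes before a six-hour pulse. Fix lightly, quench and wash before adding T cells, checking cell retention, antigen uptake and subsaturating peptide presentation for each drug. Stain parallel drug and vehicle wells for the restricting MHC I allele too, since acidification inhibitors may lower it without changing peptide responses. If it falls in your cells, you cannot attribute that drug's effect to processing alone. Epoxomicin sensitivity suggests cytosolic processing, while resistance combined with leupeptin sensitivity suggests a vacuolar route. Bafilomycin can affect either. Confirm with TAP1 knockdown, allowing for reduced surface MHC I, and repeat in three independent isolates.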